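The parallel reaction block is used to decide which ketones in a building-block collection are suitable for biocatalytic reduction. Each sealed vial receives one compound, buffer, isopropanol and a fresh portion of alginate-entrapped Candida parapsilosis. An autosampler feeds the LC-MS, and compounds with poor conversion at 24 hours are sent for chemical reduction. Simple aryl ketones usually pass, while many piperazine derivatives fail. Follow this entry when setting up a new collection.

1. Assign every compound a zinc-bead vial and a calcium-bead vial. The gelling ion affects catalysis, so screening with calcium alone can reject slow ketones that zinc beads would convert usefully.
2. Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C, cool, and stir for an hour with 4 g lyophilized cells in 20 mL water. A shared slurry keeps biomass comparable.
3. Form 1.5–2 mm beads in chilled 2% w/v zinc chloride or calcium chloride, cure for 12 hours, and rinse three times with 50 mM Tris, pH 7.5. Zinc beads remain active, and their poorer reusability costs nothing in disposable vials.
4. Load 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol to recycle NADH. Shake at 30 °C.
5. Read each pair at 2, 4, 8 and 24 hours. An easy control ketone will conceal the difference, and evidence is too limited to predict individual compounds.
6. Repeat hits and measure enantiomeric excess, because conversion does not establish selectivity.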